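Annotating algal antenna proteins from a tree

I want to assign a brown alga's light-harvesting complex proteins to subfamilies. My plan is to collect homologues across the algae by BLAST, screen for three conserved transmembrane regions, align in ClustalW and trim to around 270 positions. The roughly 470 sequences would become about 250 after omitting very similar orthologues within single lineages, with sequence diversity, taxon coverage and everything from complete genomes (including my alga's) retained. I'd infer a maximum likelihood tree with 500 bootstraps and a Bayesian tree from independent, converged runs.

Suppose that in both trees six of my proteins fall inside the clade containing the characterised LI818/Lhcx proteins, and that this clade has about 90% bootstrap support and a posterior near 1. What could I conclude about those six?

My first question is whether going from 470 to 250 sequences could change the placement. Sampling matters most when removing sequences leaves long, isolated branches or eliminates the intermediates between groups. Here I would be dropping near-duplicates within lineages while keeping diversity, taxon coverage and all the complete-genome sequences. That removes short terminal twigs, which carry little information about subfamily boundaries. To change the assignment, the discarded sequences would have to draw my proteins out of a well-supported clade when their retained close relatives do not, which seems very unlikely.

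Next I wonder about the alignment, because both trees share it and could share its errors. About 270 positions is modest for so many sequences, and ClustalW can misalign the variable loops between helices. I would therefore expect uncertain deep branches and some unstable relationships among close paralogues. However, the conserved transmembrane regions anchor the alignment, and I am only asking about membership of one recognised subfamily. A false placement would need substantial shared misalignment or long-branch attraction, and nothing described suggests either. Posteriors can be generous, but roughly 90% bootstrap support is strong for a protein this short.

Finally, I consider how much function follows from ancestry. Characterised LI818/Lhcx proteins are associated with light stress and non-photochemical quenching, but paralogues can differ in regulation and activity. That limits what I can say about each protein's job without weakening its classification.

I would conclude that all six are well-supported members of the LI818/Lhcx subfamily and annotate them accordingly, reporting both support values. They are good candidates for a role in photoprotection, which expression and functional measurements would need to establish. Membership alone would not make them one-to-one orthologues of particular characterised proteins, or show that they arose from an expansion specific to brown algae.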